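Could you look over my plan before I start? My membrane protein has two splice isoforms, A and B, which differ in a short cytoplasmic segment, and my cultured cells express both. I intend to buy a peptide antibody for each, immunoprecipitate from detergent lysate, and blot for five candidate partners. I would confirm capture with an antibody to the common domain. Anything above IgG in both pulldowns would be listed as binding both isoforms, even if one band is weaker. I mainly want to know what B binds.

The most valuable addition is a blot for isoform A in your anti-B eluate. An antibody sold for one isoform can precipitate another. The LAMP2B antibody ab18529 recovers substantial LAMP2A from human cell lysates, and CD63 and Alix, which co-precipitate with LAMP2A, show up faintly in its pulldowns. Your rule would credit both to LAMP2B without evidence that LAMP2B was involved. Your reagents could be cleaner than that, but your common-domain antibody cannot tell you, since it sees A and B alike.

Here is how I would proceed.

1. Prepare one lysate, save some as input, and divide the rest equally among anti-B, anti-A and matched IgG. Use the lots and cells you will use for the project.

2. Probe the input and every eluate for the five candidates and with an antibody that detects A specifically. The anti-A eluate shows you what captured A looks like, and IgG sets the background.

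3. Compare the A signal in the anti-B and IgG lanes. If it is no higher with anti-B, and A is readily detected in the positive lanes, interpret your candidates as usual. If it is higher, the pulldown is mixed. Be particularly wary of candidates that are faint with anti-B and strong with anti-A.

4. For mixed capture, I would start by repeating the experiment in cells lacking A alone. Verify that B and each candidate are still in the input, since a protein that is no longer expressed will vanish from the eluate too. A candidate that stays above IgG does not need A to be recovered.

5. While that is pending, describe shared hits as co-precipitating with an anti-B antibody that also recovers A.

Put the A-specific blot into your first run, and replace the "binds both" column with "unassigned" if capture proves mixed.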